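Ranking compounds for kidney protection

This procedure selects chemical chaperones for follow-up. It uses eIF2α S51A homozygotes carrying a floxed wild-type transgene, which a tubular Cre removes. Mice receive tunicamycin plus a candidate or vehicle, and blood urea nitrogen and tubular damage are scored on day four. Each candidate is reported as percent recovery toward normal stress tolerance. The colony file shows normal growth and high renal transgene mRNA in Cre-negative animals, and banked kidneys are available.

A hasty ranking would overstate recovery by letting Cre-negative homozygotes define normal tolerance. Their transgene may provide enough wild-type protein for daily life but too little to compete with mutant protein during stress. A weak compound could then appear to give complete protection.

1. Define normal with Cre-negative heterozygous carriers, because they retain an endogenous wild-type allele. Every score depends on this choice. Breed heterozygous and homozygous carriers with and without Cre, and never pool the Cre-negative groups.

2. Measure total kidney eIF2α protein, because mRNA can greatly exaggerate the supply. Divide by the level in nontransgenic mice to obtain R. In homozygotes, (R − 1)/R approximates the wild-type fraction, and a value below the heterozygote's nominal 50% is a warning. Check stress-induced phosphorylation and CHOP too, since the formula assumes constant mutant protein.

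3. Run a four-day pilot in all four genotypes without candidates, because incomplete rescue can look adequate early on. Monitor frequently, apply humane endpoints, and record blood urea nitrogen, TUNEL staining, and cleaved caspase-3.

4. Set collection ahead of deterioration in the frailest group, since scoring only survivors biases the ranking. If that group cannot reach day four, sample sooner or pilot less tunicamycin.

5. Allow rescued homozygotes to serve as a reference only when they match heterozygotes in signaling, injury, and survival. Otherwise they understate the deficit that a compound must correct.

6. Calculate recovery as 100 × (D − T)/(D − H). D and T are injury in deleted homozygotes given vehicle and candidate, respectively, and H is injury in reference heterozygotes given vehicle. All three groups receive tunicamycin.

Support for this precaution is limited and comes from liver. Low wild-type protein has not been proved to be the cause, and no protective threshold is established, so let the kidney pilot decide.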